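MitoTracker Red is meant to reveal the shapes of mitochondria in living cells. In Arabidopsis it can make them appear longer than genetic markers do, possibly through altered membrane voltage or nonspecific binding. Stained batches agree because all share the bias. More generally, consistency among labelled samples says nothing about the unlabelled state.

**Worked case**

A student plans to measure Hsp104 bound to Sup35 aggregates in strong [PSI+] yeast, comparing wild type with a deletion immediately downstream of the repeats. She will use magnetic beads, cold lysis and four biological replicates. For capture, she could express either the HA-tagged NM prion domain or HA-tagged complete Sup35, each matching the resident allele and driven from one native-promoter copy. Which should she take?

Either label becomes part of a working structure and could remodel it in every sample. The tagged protein is her dye, and the aggregates are her mitochondria. Here the known distortion conceals a difference: NM cancels the deletion's slight enlargement of aggregates, perhaps by attracting chaperones. She could therefore overlook a real defect.

She should take full-length Sup35, since modest expression and a matching mutation do not prevent the fragment's interference. First she should size aggregates in tracer-free strains at matched protein levels. She should then place the epitope between the M and C domains and confirm that the tagged pair shows the same shift. With that tracer, and binding normalised to the aggregated share of captured Sup35, she can expect about a fifth less Hsp104 on the mutant.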